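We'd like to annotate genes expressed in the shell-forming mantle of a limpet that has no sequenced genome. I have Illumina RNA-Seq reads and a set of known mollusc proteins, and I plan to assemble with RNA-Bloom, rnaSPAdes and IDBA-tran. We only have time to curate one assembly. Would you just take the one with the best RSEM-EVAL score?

Your assemblies will be three reconstructions of the same fragments, differing in how much they repeat and how much they leave broken. RSEM-EVAL forgives heavy repetition when an assembly is complete, while TransRate forgives breakage when it is lean. In model animals and plants, their rankings are close to opposite on average, and the score used largely settles who wins. Results are mixed across labs, including cases of agreement, and the pattern's reach into non-model species isn't established, so test it in your limpet.

1. Above all, get both rankings from one read set and one length floor, say 200 bases. See whether either favorite does badly on the other list.

2. Lacking a genome, first try estimating full-length recovery from complete BUSCOs and mollusc proteins nearly spanned by a single contig.

3. Compare redundancy using duplicated BUSCOs and TransRate's share of uncovered bases, without fixed thresholds.

Include both scores in your write-up. If they share a favorite, curate it. Otherwise, begin by trying whichever of your most complete candidates carries the least redundancy.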